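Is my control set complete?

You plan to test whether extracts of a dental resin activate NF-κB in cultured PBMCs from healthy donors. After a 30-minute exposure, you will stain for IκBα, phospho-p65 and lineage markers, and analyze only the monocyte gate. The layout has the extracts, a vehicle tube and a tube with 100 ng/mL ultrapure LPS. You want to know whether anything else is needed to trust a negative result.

The layout is sufficient. A second stimulus becomes necessary when T or B cells are also reported, because LPS does not activate their NF-κB at 30 minutes. Those gates take 50 nM PMA alone, which shifts essentially all of their cells but produces no robust shift in monocytes.

Your analysis is confined to monocytes, and they respond strongly to LPS. Incubate for 30 minutes at 37°C, and look for falling IκBα and rising phospho-p65 relative to vehicle-treated monocytes. Proceed with LPS as your sole positive control.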